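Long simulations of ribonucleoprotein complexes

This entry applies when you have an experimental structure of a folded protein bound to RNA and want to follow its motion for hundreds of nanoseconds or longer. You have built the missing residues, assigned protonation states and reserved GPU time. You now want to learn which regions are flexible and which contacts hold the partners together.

1. List long loops, loose termini, metal sites and intricate RNA folds, because these are most vulnerable.
2. Choose fixed-charge water with matching ions. Polarizable O3P looks like a cheap remedy for overly sticky electrostatics, but with ff19SB/OL3 it can disorganize the protein within hundreds of nanoseconds.
3. Build both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. OPC can preserve a complex for 500 ns yet disrupt interfaces and intricate RNA folds over microseconds. Evidence for interface loss is limited, so test your own system.
4. Restrain or bond structural metals, which can otherwise escape.
5. Add at least 10 Å padding and 0.15 M salt, then minimize. To relax strain gradually, restrain all solute atoms, then heavy atoms, then backbone, then nothing.
6. Run about four 500 ns replicas per setup before extending. Track interface and RNA tertiary contacts throughout, since losses can come late.
7. Calculate protein and RNA RMSD separately, and view mobile regions before calling them better sampled. Healthy RNA can accompany an unraveling protein.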